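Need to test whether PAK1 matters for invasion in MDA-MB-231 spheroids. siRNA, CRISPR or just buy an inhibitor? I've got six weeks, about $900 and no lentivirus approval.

Use siRNA, backed by an inhibitor if the money stretches. Knockdown lasts long enough for a short invasion assay, whereas CRISPR clones would consume your six weeks, and most inhibitors also hit PAK2.

1. In week one, order two independent PAK1 siRNAs and a non-targeting control. Allow roughly $500 with transfection reagent, and borrow a PAK1 antibody if possible. Meanwhile, practise making spheroids.
2. In week two, reverse-transfect at 10 to 20 nM with RNAiMAX. Look for at least 70% protein loss at days three and six, with PAK2 unchanged.
3. In weeks three to five, run three independent experiments. A day after transfection, spin 2,000 cells per well into round-bottom, low-attachment plates with 2.5% Matrigel, since this line otherwise forms loose aggregates. After 48 hours, embed in 2 mg/mL collagen I.
4. Image six to eight spheroids per condition at 0, 24 and 48 hours. Measure invaded area relative to starting size, and check viability in parallel so that poor growth isn't mistaken for poor invasion.

Keep week six for repeats. The inhibitor I'd choose is NVS-PAK1-1, which favours PAK1 over PAK2. Try 0.25 to 2 µM, refreshed daily, remembering that selectivity falls at the top end.

Agreement between both siRNAs is good evidence. If neither affects invasion despite good knockdown, try depleting PAK2 as well, since it may compensate.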